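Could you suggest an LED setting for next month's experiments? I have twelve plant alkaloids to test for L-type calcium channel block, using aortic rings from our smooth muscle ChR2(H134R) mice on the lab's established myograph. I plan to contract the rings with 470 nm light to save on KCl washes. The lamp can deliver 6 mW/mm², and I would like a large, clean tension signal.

The natural choice is to turn up the lamp until force peaks, but at several mW/mm² these rings contract almost fully even with L-type channels blocked. Calcium probably gets in through ChR2 itself. A potent alkaloid could therefore look useless. Several minutes above 0.1 mW/mm² also makes isolated aortic cells more alkaline.

Measure irradiance where the ring sits and set it to 0.05 mW/mm². That is comfortably under the roughly 0.1 mW/mm² below which nifedipine abolishes contraction. You should get about a third of maximal force, steady for around 25 minutes, so fit your readings into that window and resist brightening the lamp.

First check that the alkaloids tolerate blue light. Then assign fresh, matched rings to vehicle, alkaloid or 1 µM nifedipine, your positive control. Calculate inhibition as one minus the ratio of treated to vehicle plateau tension.

Drugs acting on other channels can also weaken this contraction, so screen all twelve at 0.05 mW/mm² and take the hits on to calcium current recordings.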